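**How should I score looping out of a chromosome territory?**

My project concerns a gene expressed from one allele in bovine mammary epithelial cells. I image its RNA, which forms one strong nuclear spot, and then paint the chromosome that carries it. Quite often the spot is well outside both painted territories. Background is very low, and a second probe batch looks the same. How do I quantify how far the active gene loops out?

**Top answer**

First find out whether the gene is out there at all. A chromatin loop and a clump of released RNA would give the same picture, and a whole-chromosome paint does not pinpoint your locus. Clean background and repeatability cannot separate these explanations. Add a DNA probe for the gene itself.

Start with 3D-preserved cells that have not been denatured. Hybridize a biotinylated probe to the transcript and develop it by tyramide amplification, which leaves a mark that lasts through the DNA step. Run an RNase-treated slide and, ideally, a control transcript known to stay at its locus. Briefly repermeabilize, denature, and apply the locus probe and paint in separate colours. Take confocal stacks and analyse nuclei in which both alleles appear.

The deciding measurement is the gap between the RNA centre and the nearer allele's centre, d = √(Δx² + Δy² + Δz²), with every axis in micrometres. Define proximity from your resolution. With 0.28 µm sections, three steps suggest roughly 1 µm, and your control should fall inside that. Show the full distribution and the share of spots at a locus. Treat nuclei with multiple spots separately, since signal at both loci suggests biallelic expression, while stray spots or strings of beads suggest released transcripts.

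If the RNA reliably adjoins one allele, call that allele active and measure looping from its DNA signal to the territory edge.

If many spots are far from both, this RNA cannot tell you which allele is active, as it need not come from the closer one. You could substitute a validated transcript from a tightly linked gene, provided imprinting in the region is independently established. No known correction converts displaced RNA positions into gene positions.

Little is known about how widespread displacement is, and transcripts within one tissue can differ, so test yours in these cells. Until then, report RNA foci outside the territory and state that allele position is undetermined.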